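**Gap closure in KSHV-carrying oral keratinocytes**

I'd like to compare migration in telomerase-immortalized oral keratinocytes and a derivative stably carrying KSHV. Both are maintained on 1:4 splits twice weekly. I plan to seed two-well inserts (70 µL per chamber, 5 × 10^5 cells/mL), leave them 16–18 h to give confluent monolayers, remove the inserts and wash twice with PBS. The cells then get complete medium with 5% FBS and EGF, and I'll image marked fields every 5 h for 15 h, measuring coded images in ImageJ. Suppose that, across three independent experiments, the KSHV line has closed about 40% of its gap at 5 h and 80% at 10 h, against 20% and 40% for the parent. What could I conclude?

The KSHV line closes about 8% of its gap per hour and the parent about 4%, and both rates hold steady over the first 10 h. Inserts give similar starting widths, so for a typical 500 µm gap, each edge would be advancing at roughly 20 and 10 µm per hour respectively.

With serum and EGF present, could faster division explain this? Both lines are maintained on 1:4 splits twice weekly, which implies similar doubling times of roughly 40 h. That adds only about 9% more cells in 5 h and 19% in 10 h, and probably fewer in a confluent sheet. Only the difference between the lines could bias the comparison, and it would be a fraction of those figures. Moreover, the full twofold gap in closure is already present at 5 h and does not widen, whereas a growth advantage would tend to build with time. Proliferation is therefore very unlikely to account for the result.

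Use the 5 h and 10 h images to calculate rates, with the three experiments as your replicates. The KSHV line should close completely at around 12–13 h, so the 15 h images will understate its lead.

You could conclude that the KSHV-carrying line migrates as a sheet about twice as fast as its parent under these conditions.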